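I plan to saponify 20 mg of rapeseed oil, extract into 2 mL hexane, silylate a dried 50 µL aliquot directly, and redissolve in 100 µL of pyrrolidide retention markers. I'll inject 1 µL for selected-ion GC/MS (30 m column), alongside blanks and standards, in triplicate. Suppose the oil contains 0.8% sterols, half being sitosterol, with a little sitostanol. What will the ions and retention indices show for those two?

The oil contains 160 µg of sterols, so you inject about 40 ng, including 20 ng of sitosterol. Could neighbouring material shift the peaks? That would require overloading, but saponification removes the bulk lipid, and these amounts are within a typical column's capacity. Co-injected markers correct for drift, and nearby Δ5-avenasterol has different ions.

Both retention indices should therefore match your standards. On a usual nonpolar phase, sitosterol's trimethylsilyl ether will give a large peak at m/z 486 (molecular ion), 396, 357 and 129. Sitostanol's will follow as a small peak at a slightly higher index, with m/z 488 (molecular ion), 473, 398, 383 and 215.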